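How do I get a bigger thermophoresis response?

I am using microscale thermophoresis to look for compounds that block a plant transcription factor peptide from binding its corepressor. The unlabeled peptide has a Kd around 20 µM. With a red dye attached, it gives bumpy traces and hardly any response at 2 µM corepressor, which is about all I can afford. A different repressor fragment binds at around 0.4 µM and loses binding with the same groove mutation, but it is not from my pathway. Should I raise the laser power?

A displacement signal reports whether the labeled molecule is bound, so any ligand of the same site can act as the reporter. Your best candidate is the repressor fragment, whatever pathway it comes from.

At 2 µM protein, only about 9% of your peptide can be bound, and laser power will not change that. The bumpy traces also suggest aggregates. A dye can make a soluble peptide insoluble even when it sits far from the motif. This varies with peptide and dye, so check by comparing fluorescence before and after a hard spin.

1. Label the repressor fragment, keeping the boundaries known to bind. The shared groove mutation is good reason to expect competition. Keep your transcription factor peptide unlabeled.

2. Confirm that the new tracer survives spinning and gives smooth traces. Measure its Kd against a corepressor construct with an exposed groove, in your final buffer and DMSO.

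3. Calculate total protein as P = Kd × f/(1 − f) + f × L, for total tracer L and bound fraction f near 0.5. At a Kd of 0.4 µM and 20 nM tracer, you need 0.41 µM.

4. Add your unlabeled peptide in a series reaching about 400 µM, or twenty times its expected inhibition constant, if solubility allows. The response must move sigmoidally toward that of free tracer. This validates the substitution and becomes your positive control.

5. Obtain affinities by fitting the full competitive equilibrium, since IC50 values overstate inhibition constants. Cross-check without labels, but set working concentrations from your own thermophoresis curve.

6. Test the compounds, then confirm hits by pull-down with the transcription factor itself.

Competition does not prove that the two peptides make identical contacts. Your hits may block both partners, and you may miss compounds that block only yours.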